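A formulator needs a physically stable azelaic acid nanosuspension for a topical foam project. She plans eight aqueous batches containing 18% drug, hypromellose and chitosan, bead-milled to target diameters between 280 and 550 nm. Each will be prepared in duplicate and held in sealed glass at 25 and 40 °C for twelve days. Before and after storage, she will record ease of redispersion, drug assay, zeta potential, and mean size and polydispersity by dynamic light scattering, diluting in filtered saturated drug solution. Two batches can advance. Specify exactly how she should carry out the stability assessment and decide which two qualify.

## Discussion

Could dilution dissolve the particles? The saturated diluent largely prevents that, provided it is equilibrated at the measuring temperature. Could evaporation or degradation mislead her? Sealed glass and the assay make those small concerns.

Does light scattering sample the same material before and after storage? Perhaps not. Azelaic acid dissolves at roughly two grams per liter, and more when warm. That is high for a nanosuspension, so I expect a real risk of small particles feeding large crystals. Those crystals can settle out of the beam or exceed the instrument's range. The remaining fine particles could then give an unchanged mean and a good polydispersity. Would her other tests notice? Not reliably. Total assay and zeta potential could hold steady, and loose crystals can redisperse easily. A badly coarsened batch might rank first.

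What would reveal this? Polarized light microscopy of undiluted suspension would, so I would add it as a pass or fail test.

She should fix her limits first and measure every duplicate on day zero. On day twelve, she should bring all vials to 25 °C on the same schedule, since cooling can itself deposit crystals. She should count the inversions needed to redisperse each, then sample immediately for the planned measurements and microscopy. The suspension should not be filtered or sonicated. On both days, she should photograph twenty preset fields at a fixed sample thickness and count crystals longer than about five micrometers.

As working limits, I suggest complete redispersion, assay within 5% of the starting value, size change under 20%, polydispersity below 0.3, and no clear increase in large crystals. Both duplicates must pass at both temperatures. Zeta potential is only supporting evidence, because hypromellose stabilizes sterically.

She should advance the two passing batches with the fewest large crystals, breaking ties by size drift. If fewer than two pass, she should reformulate to fill the gap, however good the scattering results look.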